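Can a timetable create a failure? Rats that haven't favoured a nicotine-delivering lever by the end of early training are often dropped. Some would choose it later, once doses demand more presses, possibly because random pressing stops being enough. The cutoff penalises slower strains.

In mature retinal organoids, morpholinos that redirect RNA splicing can keep gaining effect for a month. Harvesting within days, as for flat cultures, makes a useful molecule look feeble. The mechanisms differ, but each assessment closes before the response is complete.

**Exercise**

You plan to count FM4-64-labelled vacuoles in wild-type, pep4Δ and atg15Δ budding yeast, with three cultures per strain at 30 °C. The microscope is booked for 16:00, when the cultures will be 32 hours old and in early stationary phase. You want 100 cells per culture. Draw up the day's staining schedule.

**Solution**

Scheduling forces a choice of waiting time for groups that may move at different speeds. A wait fitted to the quickest makes the others seem incapable. The chase is your training period or harvest date, and the mutants are your late responders. Staining everything at 15:30 would leave dye in transit, inflating vacuole counts. Discarding rimless cells would repeat the error of dropping slow rats.

The half-hour chase of log phase must stretch to about three hours in early stationary wild type. Both mutants are slower again, for unknown reasons, and often incompletely labelled at three hours. Pilot three, four and five hours for each beforehand.

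Then work backwards. Finish wild type's five-minute, 2 µM pulse and washes at 13:00, using spent medium throughout. A mutant needing five hours starts its chase at 11:00, alongside an extra wild-type control. If no piloted chase gives reliable rims, identify that strain's vacuoles by transmitted light and report its incompletely labelled fraction.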